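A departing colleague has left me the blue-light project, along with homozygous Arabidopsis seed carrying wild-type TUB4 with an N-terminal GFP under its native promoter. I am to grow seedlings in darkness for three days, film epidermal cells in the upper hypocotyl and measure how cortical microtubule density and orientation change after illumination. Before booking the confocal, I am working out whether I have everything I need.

The first thing to settle is whether this reporter suits the tissue. Wild-type GFP-TUB4 gives trouble in roots, where it remains in the cytosol even when the same plant's shoot is well labelled. For root work I would rebuild it with alanine in place of Thr166. My cells are in the hypocotyl, though, which is shoot tissue, and the ordinary fusion labels microtubules in shoots. Rebuilding would take months and isn't required, so I'll sow the seed I have.

At the first session I'll make the routine check for clear filaments, and I'll compare hypocotyl length and twisting with untransformed seedlings, as I would with any microtubule marker. I'll mount samples under a dim safelight and take the starting frame immediately, since the GFP excitation light is itself blue.

For density, I'll divide the number of filaments crossing a line by that line's length, keeping it perpendicular to the main array direction. For orientation, I'll measure angles relative to the cell's long axis. Then I'll summarize the changes per seedling. I can book the microscope for next week.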